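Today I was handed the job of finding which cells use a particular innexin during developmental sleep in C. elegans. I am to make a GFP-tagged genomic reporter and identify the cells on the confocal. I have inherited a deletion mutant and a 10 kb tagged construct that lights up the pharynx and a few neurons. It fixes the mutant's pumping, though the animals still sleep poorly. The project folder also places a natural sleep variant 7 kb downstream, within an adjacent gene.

A quick cell list from the existing reporter could omit the very cells I am looking for. It does not restore sleep, so I cannot use its pattern to say where the gene acts in sleep. I need a reporter that rescues that behavior first.

Could I just extend it through the variant? That would treat a difference between strains as the edge of the locus. Elements that the strains share would never have appeared in the mapping, and they could be far away on either side. I should start wide and cut back afterward.

First, I will check that independent alleles disturb sleep and fail to complement, so that a negative rescue means something.

Next, I will choose overlapping fosmids giving about 25–40 kb on each flank and containing the entire adjacent gene. The upstream side stays long despite the downstream variant. I will recombineer GFP into the innexin in every clone that carries it, then co-inject the clones at about 10 ng/µL each with a red marker. They can recombine within the array.

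In parallel, I need each fosmid alone, the old construct and the marker alone, which might itself change sleep. I will keep at least three independent lines per mixture and assay each at least three times, scoring pumping and sleep separately.

If only the combination restores sleep, I will trim each end and test a version with the innexin disrupted, since other genes are coming along. If nothing works, I will extend the span or try complex genomic carrier DNA before doubting the gene. Only lines with restored sleep will supply my candidate cells.

I should remember that these distances have support from only one locus. My trimming will show whether both flanks matter, and success could reflect protection from silencing as well as added enhancers.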